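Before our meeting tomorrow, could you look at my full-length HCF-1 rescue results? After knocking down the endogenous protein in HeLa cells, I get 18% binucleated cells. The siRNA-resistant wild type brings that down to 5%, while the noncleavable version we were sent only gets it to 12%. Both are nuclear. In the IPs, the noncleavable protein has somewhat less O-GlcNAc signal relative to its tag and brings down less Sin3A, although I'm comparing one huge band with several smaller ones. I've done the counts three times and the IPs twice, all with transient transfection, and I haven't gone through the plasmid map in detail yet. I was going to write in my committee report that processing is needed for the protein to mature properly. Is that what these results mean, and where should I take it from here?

Not yet. Check the plasmid map before tomorrow, because "noncleavable" could mean point mutations or deletion of the whole repeat region. A deletion also removes OGT-binding and other sequence, while cleavage-glutamate substitutions tighten OGT binding and may trap it, lowering nearby O-GlcNAc. Either could explain your results independently of cleavage, though trapping is unproven in full-length HCF-1.

For the report, I'd write, "The noncleavable construct partially rescued binucleation (12%, versus 5% for wild type and 18% for knockdown alone)." Call the IPs preliminary, since huge proteins transfer poorly and the tag follows only some cleavage products.

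Next, sequence the plasmid and make a docking mutant, changing threonines 17, 19, 21 and 22 to alanine in all six repeats and keeping the glutamates. Confirm that it stays uncut. Compare it with your construct and a repeat deletion at matched expression, scoring tag-positive cells blind, ideally in inducible stable lines. Normalize the IPs by tag dot blot. A defect confined to glutamate mutants suggests an artifact. If the defect persists, it could reflect lost cleavage or lost OGT recruitment, so test whether coexpressed N- and C-terminal subunits rescue it.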